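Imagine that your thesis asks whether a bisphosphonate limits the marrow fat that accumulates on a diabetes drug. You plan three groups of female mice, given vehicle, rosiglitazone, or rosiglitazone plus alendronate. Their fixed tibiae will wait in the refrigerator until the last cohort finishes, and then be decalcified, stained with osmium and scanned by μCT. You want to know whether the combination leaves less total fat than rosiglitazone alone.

You will be tempted to admire the bright distal marrow, apply a threshold and compare totals. But some of these bones may have a ruptured cortex in the proximal shaft, and those read low for proximal and total fat. Even a powerful drug effect sometimes disappears in them. Meanwhile, the distal fat you were admiring shows no detectable loss. Put several such bones in your combination group and alendronate could look protective while doing nothing.

So code the files, bring up the contrast until you see the faint cortex, and scroll through the proximal cross-sections before you segment. Write down intact or ruptured for each bone. You are looking for a broken wall. A vascular canal is not one, and neither is patchy stain.

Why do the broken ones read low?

Probably because marrow escapes through the gap. Cross-sections suggest that, although a processing batch effect has not been ruled out. Why they break is unknown. Limited evidence links it to years in cold PBS combined with air travel, but neither is a proven cause. If you find breaks, shorter storage and avoiding flights are worth trying. You inspect every set regardless.

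Next, make a table of ruptures by group, batch, storage and transport, adding sex if you ever use both. Measure fat on each side of the tibia-fibula junction. In both regions, compare ruptured bones with intact ones matched as closely as you can for treatment and batch. Do that for the vehicle mice too, since we only know of this loss in females whose fat a drug has expanded. If the distal values agree, keep them all.

Should an entire group be ruptured, its proximal and total values are likely too low, and finding no difference settles nothing. Otherwise, show the results both ways, give n for each region, and answer your alendronate question from the intact bones.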